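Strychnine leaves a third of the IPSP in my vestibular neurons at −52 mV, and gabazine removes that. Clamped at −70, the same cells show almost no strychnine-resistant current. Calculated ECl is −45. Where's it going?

My best bet is that the GABA current really reverses near −70 mV, so you are clamping away its driving force. GABA and glycine IPSCs can reverse at different voltages in one cell, and well negative to the calculated ECl, though this doesn't hold everywhere. Check the IPSP's polarity: with ECl at −45, it should be depolarising at −52. If it hyperpolarises, the calculated value doesn't apply at those synapses. KCC2 may be keeping dendritic chloride below the pipette level, and poor dendritic clamp can also shift the apparent reversal. Recheck the recipe and junction correction too.

To test this, keep glutamate blockers on and evoke responses from −100 to −20 mV in 10 mV steps. Repeat in strychnine, then with gabazine added, and subtract successive conditions to isolate each component. A GABA current that is outward at −50 and inward at −90 confirms it. You can then compare the components in each cell as conductances, using the slopes of their current-voltage curves at a common voltage.

If it reverses near −45, you may be overlooking a small, slow current that charges the membrane effectively. Average 20 to 30 sweeps and integrate over 100 to 200 ms. IPSPs also sum sublinearly near reversal, so the remaining third can overstate GABA's share.

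If there is little current at any voltage and you always clamp second, suspect rundown. Return to current clamp to see whether the IPSP survives, and include 4 mM MgATP. Should the current remain too small to measure, use a CsCl internal with QX-314 at −70.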